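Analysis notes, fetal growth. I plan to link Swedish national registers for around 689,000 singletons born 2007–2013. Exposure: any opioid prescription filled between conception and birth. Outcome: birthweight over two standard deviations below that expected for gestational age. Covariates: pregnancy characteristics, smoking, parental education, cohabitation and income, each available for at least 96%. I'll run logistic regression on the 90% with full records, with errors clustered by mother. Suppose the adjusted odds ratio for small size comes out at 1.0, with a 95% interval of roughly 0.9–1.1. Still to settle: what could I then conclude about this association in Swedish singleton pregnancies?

Let's start with what the fetus experiences. Opioid crosses the placenta within minutes of reaching the mother's blood and mostly clears over hours to days. After a short course, weeks or months of unexposed growth may follow before weighing. So we could be diluting an effect of sustained use among brief courses and untaken tablets. If, roughly, one exposed fetus in twenty had prolonged exposure that doubled its risk, we would see only about 1.05. That limits claims about heavy use, but our question concerns any filled prescription.

Could the families with incomplete records hide an association? They may well have more opioid use and more small babies, but that alone wouldn't bias our odds ratio. The adjusted association itself must differ among them. To lift the overall figure to 1.2, the missing tenth would need an odds ratio of roughly 3, or about 2 if they carried double their share of the information. Against 1.0 in everyone else, that is unlikely.

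We can conclude that filling an opioid prescription during pregnancy has little or no adjusted association with small size for gestational age in Swedish singletons of this period. The data argue against odds changing by much more than 10% either way, while leaving prolonged or high-dose use a separate question.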